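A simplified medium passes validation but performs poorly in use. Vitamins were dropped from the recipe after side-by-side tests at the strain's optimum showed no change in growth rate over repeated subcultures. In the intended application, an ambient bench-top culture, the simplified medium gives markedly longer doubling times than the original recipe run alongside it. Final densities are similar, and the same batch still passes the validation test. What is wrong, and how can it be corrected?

Most likely the strain makes enough of its own vitamins at its optimum, but cannot keep up with demand for one at room temperature. That would lower growth rate while leaving final density unchanged, and the validation would miss it because it only tests the optimum. The batch itself appears sound. This temperature dependence does not hold for every strain or vitamin, so check it in yours.

Restore the vitamins for bench use now. To confirm the cause, grow both recipes at both temperatures, using one washed inoculum and identical vessels and shaking. A gap that appears only at ambient temperature settles it. If none appears, the next suspect is aeration, since a static culture can have different vitamin needs, so compare shaken and static cultures in the actual bench vessels.

To recover most of the simplification, omit each vitamin in turn from the original recipe under bench conditions, then check that adding back only those that matter restores the doubling time. Biotin is a reasonable first candidate, as it is needed for fatty acid synthesis, and adapting the membrane to cooler conditions may raise demand. Test them in groups if the list is long, and carry cultures through two or three transfers, because stored vitamins can mask a need. If no small set works, keep the full mix, or use the simplified medium only in an incubator at the optimum.

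Finally, revalidate under the conditions of use, with doubling time relative to the original recipe as the pass criterion. Log the bench temperature overnight and include the lowest value, as rooms often cool considerably after hours.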